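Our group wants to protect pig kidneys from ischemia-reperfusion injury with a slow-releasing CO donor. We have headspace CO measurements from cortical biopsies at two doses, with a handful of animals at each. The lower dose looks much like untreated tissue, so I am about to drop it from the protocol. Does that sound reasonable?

Keep it for now. Kidney already contains endogenous CO, and a protective dose could add less than the normal spread between biopsies. Compare each dose with its matched CO-depleted product in the injury model, using a prespecified outcome such as creatinine over time, supported by histology. Advance the lowest well-tolerated dose that gives a clear, worthwhile benefit. This reasoning comes from limited mouse evidence, and pigs may differ, so plot biopsy CO against protection. Unless the two track each other, the biopsy value should not eliminate a dose.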